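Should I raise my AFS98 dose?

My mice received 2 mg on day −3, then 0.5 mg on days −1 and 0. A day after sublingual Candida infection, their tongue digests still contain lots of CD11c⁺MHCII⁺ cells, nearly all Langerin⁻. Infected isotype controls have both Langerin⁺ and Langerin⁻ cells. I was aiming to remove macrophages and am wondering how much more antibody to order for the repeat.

The telling detail is that your Langerin⁺ cells disappeared, which suggests the dose worked. In acutely infected tongue, this schedule removes those dendritic cells while leaving Langerin⁻ macrophage-like cells at around control levels, whatever it does elsewhere.

Before ordering more, compare bead-based counts of both populations with your infected isotype group and stain epithelial sheets for Langerin. Don't relabel the missing cells as macrophages if they prove CD64-high, because that is normal for them. Avoid calling these mice macrophage-depleted. Evidence is limited to this regimen, so any higher dose needs its own counts.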